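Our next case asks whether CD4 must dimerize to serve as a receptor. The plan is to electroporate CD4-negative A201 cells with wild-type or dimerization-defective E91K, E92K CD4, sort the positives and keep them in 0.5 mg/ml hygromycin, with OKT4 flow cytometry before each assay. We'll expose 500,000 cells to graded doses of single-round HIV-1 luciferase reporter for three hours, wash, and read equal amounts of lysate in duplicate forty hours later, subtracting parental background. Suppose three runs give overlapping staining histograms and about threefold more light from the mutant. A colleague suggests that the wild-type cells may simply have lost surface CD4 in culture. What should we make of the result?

The obvious reading is that CD4 does not need to dimerize to act as a receptor. Luciferase is made only after the reporter enters a cell and its genome is expressed, and a single-round particle cannot amplify a small difference by spreading. If dimers were essential, we would expect the mutant to give little more than parental background. Instead, it gives three times the wild-type signal.

Our colleague's suggestion deserves a look, because transfected cells can lose surface expression even while remaining resistant to hygromycin. If the wild-type population had drifted downward, the mutant would look better simply by having more receptors. To explain a threefold gap, though, we would need something like two thirds of the wild-type cells to have turned negative, or a severalfold drop in CD4 per cell. The first would give us a large negative peak, and the second a clear shift of the whole histogram.

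We stained before each assay, and the histograms overlapped all three times. Any drift during earlier culture is already included in those measurements, and the three-hour exposure leaves little time for more. Nor should the mutation disguise a difference in abundance, since OKT4 recognizes the third domain of CD4, well away from residues 91 and 92 in the first. We have also matched cell numbers, reporter doses and lysate amounts.

We can therefore set receptor loss aside. At comparable surface levels, the E91K, E92K mutant supports about threefold more reporter infection than wild-type CD4, and our first reading holds: normal CD4 dimerization is not required for receptor function in these cells.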